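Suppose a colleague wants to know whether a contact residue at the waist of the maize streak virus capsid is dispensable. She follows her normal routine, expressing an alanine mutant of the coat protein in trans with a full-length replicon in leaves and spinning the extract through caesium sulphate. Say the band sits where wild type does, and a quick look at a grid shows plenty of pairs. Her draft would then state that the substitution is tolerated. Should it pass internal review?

That evidence would not support the claim. With a begomovirus coat protein expressed this way in Nicotiana benthamiana, interface mutants can band normally and form abundant pairs of isometric shells without any detectable geminates. Banding reflects composition and does not establish shape. Maize streak mutants lie outside the known cases, so she should assume her pairs could be either form.

I would ask her to prepare wild type and mutant identically and dialyse both peaks. She should apply 10 μL to glow-discharged formvar/carbon grids for 5 minutes, wash three times on water for 15–20 seconds each, and stain with 2% uranyl acetate for 15 seconds. After blotting, air drying and imaging, she should score coded micrographs, accepting only pairs divided by a straight, full-width line.

Such lines in wild type alone mean an interface defect, and their absence from both means the preparation needs attention. She should remove "tolerated" from the draft now and base the revised sentence on how often each sample shows that line.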